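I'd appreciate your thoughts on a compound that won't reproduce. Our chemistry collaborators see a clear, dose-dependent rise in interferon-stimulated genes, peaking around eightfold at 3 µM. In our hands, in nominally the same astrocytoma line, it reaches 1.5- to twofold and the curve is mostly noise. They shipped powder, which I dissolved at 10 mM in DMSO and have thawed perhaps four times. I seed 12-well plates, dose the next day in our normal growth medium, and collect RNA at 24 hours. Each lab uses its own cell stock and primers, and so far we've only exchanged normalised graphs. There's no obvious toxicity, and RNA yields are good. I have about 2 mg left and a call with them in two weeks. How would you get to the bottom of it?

My best bet is that your cell stocks differ, since glioma lines often have weak STING or interferon signalling. Swap materials now, and request their raw Ct values, medium recipe and exact protocol.

- Run both cell stocks side by side with interferon beta and a control agonist for the suspected pathway. Check mycoplasma and STR identity, and adopt their cells if only those respond.
- Compare their working solution, your stock and freshly dissolved powder at 0.3 to 10 µM, watching for precipitate. If only yours fails, request LC-MS.
- Match their serum and density, and harvest at 6 and 24 hours, since serum binding or an early peak could hide activity.
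- Try their primers on your existing cDNA, checking whether high baseline expression compresses induction. If your medium contains human platelet lysate, it may itself raise that baseline. Check by comparing vehicle delta Ct values against cells moved to fetal bovine serum for two or three passages.

This needs well under 1 mg, so keep the rest dry.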